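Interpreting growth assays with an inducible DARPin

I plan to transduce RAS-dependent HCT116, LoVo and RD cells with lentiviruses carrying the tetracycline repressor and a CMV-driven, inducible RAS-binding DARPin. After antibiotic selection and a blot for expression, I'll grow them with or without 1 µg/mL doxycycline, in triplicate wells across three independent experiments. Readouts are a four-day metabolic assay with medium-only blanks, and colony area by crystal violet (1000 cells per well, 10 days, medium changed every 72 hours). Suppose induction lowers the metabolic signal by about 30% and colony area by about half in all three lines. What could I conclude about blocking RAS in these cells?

Suppose the growth loss were attributed to RAS blockade and this later proved wrong. The blot would have confirmed expression, the blanks would have removed background, and the uninduced wells would have grown normally. None could expose the error, because adding doxycycline changes three things together: the cells receive an antibiotic, make a foreign protein and have their RAS bound by it.

Doxycycline inhibits mitochondrial translation, and at 1 µg/mL it can alter metabolism and modestly slow some human cell lines. It can also shift a metabolic readout independently of cell number. Crystal violet avoids that second problem, but still records real slowing from the drug. Expression burden is probably the smaller concern, since DARPins are small and generally fold well, although strong CMV-driven expression is not necessarily harmless.

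The size of effect needed is small. Assuming roughly one doubling per day, a 30% deficit after four days represents half a doubling lost out of four, and halved colony area represents about one lost out of ten. Both correspond to growth only about 10 to 13% slower. Doxycycline and expression together could plausibly supply a substantial share of that. Agreement across three lines helps little, because all receive the same treatment and all are RAS-dependent, so either explanation predicts a shared response.

The supported conclusion is therefore that doxycycline induction reduces growth in these engineered lines. RAS inhibition probably contributes, but the 30% and 50% reductions cannot be assigned to it. Each line needs a matched, non-binding DARPin control, expressed at a similar level and tested with and without the same doxycycline dose. Parental cells with and without doxycycline would isolate the drug's share. Growth loss beyond that of the non-binding control, accompanied by reduced phospho-ERK, would support and quantify an effect of blocking RAS.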